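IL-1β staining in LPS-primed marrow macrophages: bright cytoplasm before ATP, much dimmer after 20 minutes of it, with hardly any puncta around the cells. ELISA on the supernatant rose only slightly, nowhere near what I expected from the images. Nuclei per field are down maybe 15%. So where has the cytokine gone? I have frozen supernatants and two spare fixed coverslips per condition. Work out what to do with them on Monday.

My best bet is that it is in the supernatant, largely as pro-IL-1β from leaky cells, which many ELISAs detect poorly. Pyroptotic cells can empty while leaving their nuclei attached, so 15% loss may understate death. Next come cytokine enclosed in shed vesicles and an ELISA outside its range. Absent puncta mean little, because washing and routine permeabilization remove vesicles even after fixation.

On Monday, thaw the supernatants once on ice and split them. Repeat the ELISA neat, 1:10 and 1:100, with and without 0.2% Triton, using matched standards and a recombinant spike. A rise with detergent indicates enclosed cytokine. Higher corrected values on dilution indicate saturation or interference, and poor spike recovery supports interference.

Precipitate about 500 µL with methanol/chloroform, run a 15% gel and blot with an antibody recognizing both forms. A dominant 31 kDa band means precursor release, while strong 17 kDa means the ELISA is missing mature cytokine. Immunoprecipitate instead if the medium contains much serum.

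Stain one coverslip per condition for ASC and IL-1β: specks in dim cells support inflammasome-driven release. Stain the other with fluorescent wheat germ agglutinin, without detergent, and count attached vesicles in PBS. If you see large ones, permeabilize with just 0.0015% SDS plus 0.0006% Triton X-100 in PBS for 8 minutes at room temperature, wash once gently and stain for IL-1β in detergent-free solutions. Recount, since even this can remove roughly half. Dark vesicles may simply mean the antibody did not get in.

If the cytokine remains missing, repeat with matched lysates and supernatants at 0, 10, 20 and 40 minutes. Measure LDH on fresh medium then, since freezing can reduce its activity.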